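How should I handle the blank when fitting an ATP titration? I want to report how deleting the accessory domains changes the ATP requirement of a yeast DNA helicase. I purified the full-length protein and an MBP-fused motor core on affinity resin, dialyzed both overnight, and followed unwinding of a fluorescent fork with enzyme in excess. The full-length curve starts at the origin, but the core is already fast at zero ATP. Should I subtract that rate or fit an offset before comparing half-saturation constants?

Before fitting anything, compare A260/A280 for the two proteins, then dialyze the core further and see whether it starts to need ATP. A truncated core can apparently keep enough nucleotide through purification and overnight dialysis to unwind DNA. Your zero may therefore contain fuel, and either correction would discard real motor activity. The full-length protein cannot settle this, because constructs can differ in retention.

1. Blank each protein against its dialysis buffer. Clean protein reads about 0.6, while a ratio near 1 suggests nucleotide or nucleic acid.

2. Estimate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the molar extinction coefficient at 280 nm, including MBP. This attributes all excess absorbance to adenine nucleotide. With excess enzyme, even one per subunit can far outnumber your forks.

3. Keep changing the dialysis buffer until R plateaus near 0.6, and confirm intact protein by SDS-PAGE. If R stays high, test for nucleic acid.

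4. Assay original and redialyzed core at equal concentrations, each with and without ATP. Activity that vanishes and comes back with ATP supports carryover. Loss in both conditions suggests damage. Neither a fast original rate nor inhibition by added ATP rules carryover out.

5. Purify a Walker A lysine-to-alanine version of the fusion identically. If it is inactive, a contaminating enzyme is unlikely. Verify strand separation on a gel, and pursue nucleases or passive melting if activity survives depletion or mutation.

If dependence returns, repeat the titration with redialyzed protein and fit those data. Describe the change as "consistent with co-purified nucleotide," and until then say only "without added ATP."

The evidence for this behavior is indirect and covers very few proteins. Identifying the bound material or proving its removal takes chromatography or mass spectrometry of a denatured extract. You will also need matching tags before attributing any difference to the deletion.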